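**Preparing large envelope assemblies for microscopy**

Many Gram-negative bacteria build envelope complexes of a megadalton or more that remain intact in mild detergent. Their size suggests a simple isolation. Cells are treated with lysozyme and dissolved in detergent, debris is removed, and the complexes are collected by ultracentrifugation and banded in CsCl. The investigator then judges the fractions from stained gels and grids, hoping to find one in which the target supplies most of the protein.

The timing of wall digestion can decide whether that fraction exists. In intact cells, some peptidoglycan apparently escapes lysozyme, even when the cells lyse. Its fragments hold OmpA-like proteins in particles that accompany the target through both pelleting and banding.

To dismantle these particles, begin with detergent. Lyse in 1% dodecyl maltoside (DDM), clarify, and centrifuge for 40 minutes at 140,000 × g. Disperse the pellet in 50 mM Tris pH 7.5 containing 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. After 15 minutes at 37 °C, centrifuge again. This second spin is essential, because it leaves the liberated proteins in solution while collecting the complex for the gradient. A heat-sensitive or easily proteolysed target may need a longer, cooler incubation.

The benefit has been observed only qualitatively in one species, and timing was not isolated from other changes. Compare both orders on a divided sample when starting with a new organism. Little gain is expected if wall-binding contaminants are already absent.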